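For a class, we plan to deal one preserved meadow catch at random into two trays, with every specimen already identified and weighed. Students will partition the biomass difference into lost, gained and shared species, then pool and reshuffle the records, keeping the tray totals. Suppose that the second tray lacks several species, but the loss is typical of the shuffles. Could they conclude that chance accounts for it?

Your baseline is drawn from the very samples being compared, which can hide a real effect. With catches from different years, the retained totals carry true decline into the shuffles, so subtracting them makes a shrinking community look stable. That is why surveys should estimate noise by splitting samples within years.

For anything to be hidden, though, the samples need some real difference in origin. Your trays come from one catch by random allocation, so neither decline nor turnover separates them. Reshuffling simply repeats the process that filled them. The students can use the shuffled distribution as planned, and conclude that the apparent losses are what chance produces when scarce species happen to land in one tray.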